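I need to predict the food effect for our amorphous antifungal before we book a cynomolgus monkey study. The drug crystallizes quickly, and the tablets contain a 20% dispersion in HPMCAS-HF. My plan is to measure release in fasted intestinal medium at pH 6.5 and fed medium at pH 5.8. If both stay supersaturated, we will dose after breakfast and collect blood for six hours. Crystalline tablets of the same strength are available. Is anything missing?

You are missing the acidic part of the fed monkey intestine, which is reported to span pH 5–6. A dispersion of this type can stay supersaturated at 5.8 but fall to roughly crystalline solubility at 5.0–5.5, with drug crystallizing inside the undissolved matrix.

Begin with both kinds of tablet in FeSSIF V2 at pH 5.0 and 5.8, using 75 rpm paddles at 37 °C. Determine Cs by ultracentrifuging excess crystals after 48 hours of stirring in the medium at 37 °C. Load about 2 × Cs and plot dissolved concentration divided by Cs against time.

Should only the dispersion lose speed or plateau height, extend the series to 5.5 and 6.0, check the solids by X-ray diffraction, and put fed versus fasted dosing of your matched tablets first. Otherwise, move on to a long, gently stirred gastric exposure.

Food can delay and reduce exposure from such tablets, though intestinal acidity is only a suspected cause. Add blood samples between 8 and 24 hours to catch a late peak. If there is no time for testing, dose the monkeys fasted.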